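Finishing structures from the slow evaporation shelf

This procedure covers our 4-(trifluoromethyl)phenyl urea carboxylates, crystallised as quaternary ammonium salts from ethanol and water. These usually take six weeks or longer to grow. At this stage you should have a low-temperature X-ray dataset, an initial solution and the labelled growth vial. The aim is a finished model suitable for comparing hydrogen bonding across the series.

1. Save the liquor, because CF₃ can hydrolyse to COOH during growth. Its frequency is unknown, so check every batch.
2. Obtain high-resolution negative electrospray spectra of liquor, washed crystals and original solid. A 23.998 Da drop signals conversion.
3. Calculate a map omitting the fluorines, since restrained sites can conceal oxygens. Carboxyl is planar, with two peaks about 123° apart. CF₃ shows three peaks or a ring.
4. Split fluorines only after confirming them. For carboxyl, refine two free oxygens and revise the formula and charge balance, because the compound has changed.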